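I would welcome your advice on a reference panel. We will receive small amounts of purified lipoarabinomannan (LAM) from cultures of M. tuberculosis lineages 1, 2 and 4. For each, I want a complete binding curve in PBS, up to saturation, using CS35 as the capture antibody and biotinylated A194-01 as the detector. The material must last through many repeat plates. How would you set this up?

Deacylate all three preparations first. Across lineages, native LAM takes about eight to ten times as much material to saturate this sandwich. The leading explanation is that esters conceal epitopes, with succinate sitting on a third to a half of the arabinan termini, while a less favoured one is that removing the anchor's fatty acids scatters aggregates into more capturable molecules.

1. Split each preparation, and expose one part to 0.25 N NaOH. Two hours at 37 °C is a reasonable opening choice. Mock-treat the other part.
2. Neutralize, desalt, and equalize the portions by recovered carbohydrate.
3. Coat wells overnight at 4 °C with 10 µg/mL CS35, and block for an hour with 1% BSA.
4. Apply doubling dilutions from 12.5 ng/mL for 90 minutes at room temperature.
5. Add 250 ng/mL biotinylated A194-01, then streptavidin-HRP for 25 minutes, then TMB, washing between reagents.

Avoid judging the treatment on directly coated LAM, where it makes the CS35 signal fall steeply. Build the panel from the deacylated stocks and read it by capture.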